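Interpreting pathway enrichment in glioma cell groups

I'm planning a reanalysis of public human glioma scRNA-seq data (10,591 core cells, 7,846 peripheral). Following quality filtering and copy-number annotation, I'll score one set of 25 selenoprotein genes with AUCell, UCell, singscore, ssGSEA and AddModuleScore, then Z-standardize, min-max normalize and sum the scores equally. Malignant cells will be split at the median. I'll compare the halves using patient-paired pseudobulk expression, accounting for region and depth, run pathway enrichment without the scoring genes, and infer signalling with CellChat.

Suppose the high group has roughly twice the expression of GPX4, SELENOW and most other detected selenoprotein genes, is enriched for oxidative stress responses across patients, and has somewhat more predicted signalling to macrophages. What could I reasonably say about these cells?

Your signal begins as RNA that survives dissociation and capture, so a high score could partly reflect better-sampled cells or a particular region. Quality filtering and patient-paired comparisons accounting for depth and region address most of that. Residual capture differences are unlikely to double normalised expression across most of the set and also produce a consistent oxidative stress signature.

Some RNA could come from macrophages, through doublets or ambient contamination, especially SELENOP. However, you split only copy-number-annotated malignant cells, and GPX4 and SELENOW are broadly expressed. Doubling them through contamination would take enough myeloid RNA to make C1QA and TYROBP conspicuous in your comparison.

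The counts then become five scores, which could rank cells differently. They all summarise the same genes, so disagreement should mainly swap cells near the median and dilute the contrast. The twofold difference in actual expression shows that the labels capture what you intended. That difference is expected from the selection, whereas the enrichment adds information because you left the scoring genes out.

You could reasonably describe malignant cells with higher selenoprotein transcript expression and an associated oxidative stress response programme across patients, with modestly greater predicted signalling to macrophages. They may be the upper half of a continuum, so the split alone does not define a subtype. Selenoprotein abundance also depends on selenium supply and translation, and CellChat infers communication from ligand and receptor RNA, so greater antioxidant capacity and actual effects on macrophages remain hypotheses to test.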